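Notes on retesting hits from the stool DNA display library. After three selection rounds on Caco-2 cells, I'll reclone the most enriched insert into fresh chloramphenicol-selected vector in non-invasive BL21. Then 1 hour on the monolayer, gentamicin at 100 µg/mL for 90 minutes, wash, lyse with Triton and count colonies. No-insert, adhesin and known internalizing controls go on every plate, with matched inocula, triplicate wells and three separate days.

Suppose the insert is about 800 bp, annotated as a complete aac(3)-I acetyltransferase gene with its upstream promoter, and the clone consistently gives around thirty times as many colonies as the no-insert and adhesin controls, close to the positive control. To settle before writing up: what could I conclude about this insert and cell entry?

I could not conclude that this insert promotes cell entry. It is most likely a gentamicin resistance gene that the screen selected for directly.

The assay counts survivors as internalized only because gentamicin is supposed to kill everything outside the cells. Could the insert break that assumption? It would have to encode an enzyme active against this drug and be expressed in BL21. AAC(3)-I acetylates and inactivates gentamicin, and this fragment carries the complete gene with its own promoter, so it needs no in-frame display fusion to work. On a multicopy plasmid, it could well protect bacteria through 90 minutes at 100 µg/mL. Washing always leaves some bacteria on the monolayer and plastic, and their survival could easily give a thirtyfold excess.

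The controls do not rescue the interpretation, because they all remain gentamicin sensitive. Recloning carries the resistance gene into the fresh vector, and chloramphenicol selection says nothing about gentamicin susceptibility. Resistance would reproduce across wells and days, and landing near the positive control could be coincidence. If the three selection rounds used gentamicin, it would also explain why this insert became the most enriched.

Next, I will expose the clone and the no-insert control to the same gentamicin treatment in medium without Caco-2 cells, then wash and plate, and measure their MICs. I expect the clone to survive far better. To test entry itself, I will repeat the assay with amikacin, which AAC(3)-I does not appreciably inactivate, after confirming that it kills both strains equally. Differential staining of outside and inside bacteria would give an antibiotic-independent answer. I expect the apparent entry to fall to background.

For now, this goes in the write-up as a probable resistance false positive, and the remaining hits get a gentamicin susceptibility check before retesting.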